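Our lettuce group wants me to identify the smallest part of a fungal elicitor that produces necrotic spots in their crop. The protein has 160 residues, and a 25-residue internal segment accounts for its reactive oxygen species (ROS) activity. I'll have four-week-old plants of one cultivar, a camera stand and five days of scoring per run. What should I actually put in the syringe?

An internal segment normally has protein on both sides. Testing it alone gives it two new ends and removes whatever support its surroundings supplied. Such changes might shorten its life or alter its shape, so a blank result could reflect how I presented the sequence.

If I inject the bare 25-mer and the lettuce stays healthy, I could waste the season adding residues in search of something that was never missing. Nor would a good burst vouch for the material. In Nicotiana benthamiana, free peptides from one elicitor family can trigger ROS without necrosis, even where the matching His-tagged maltose-binding protein (MBP) fusion kills at 1 µM. Nobody has established why, and I can only suspect that lettuce is similar.

The syringe should therefore contain purified, uncleaved His-MBP fusions, with synthetic peptides serving for ROS. I'll first titrate the full-length protein on lettuce, starting with 1 nM to 1.5 µM, and pick a dose well above half-maximal. Then I'll put the free 25-mer, its exact fusion, MBP and the full-length fusion on the same leaves in three independent runs. That should reveal whether format matters in this crop. Unless the free peptide kills dependably, all further trimming for necrosis will be done on the carrier.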